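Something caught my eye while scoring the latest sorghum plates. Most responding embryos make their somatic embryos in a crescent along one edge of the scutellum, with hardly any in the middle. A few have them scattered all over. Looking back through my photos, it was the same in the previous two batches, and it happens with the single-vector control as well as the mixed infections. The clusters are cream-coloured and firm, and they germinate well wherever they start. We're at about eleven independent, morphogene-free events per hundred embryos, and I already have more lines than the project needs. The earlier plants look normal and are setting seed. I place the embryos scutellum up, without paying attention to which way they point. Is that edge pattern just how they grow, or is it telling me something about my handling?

That is almost certainly just how they grow, and nothing you describe suggests a handling problem. The scutellum isn't uniformly competent. In immature cereal embryos, somatic embryos commonly arise from the periphery and favour one end, so a crescent with a quiet centre is a familiar response. The few that respond all over probably differ slightly in developmental stage or in how evenly they were infected.

Seeing it across three batches and in the single-vector control argues against anything peculiar to the mixed infection. Handling damage would more likely show up as browning, watery tissue or poor germination, whereas you have firm, cream clusters giving normal, fertile plants. Eleven independent, morphogene-free events per hundred embryos is a good return for sorghum.

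Keep placing them scutellum up, and don't worry about which way they point on the plate. If you're curious, check in your photos whether the crescent keeps the same position relative to the embryo axis, as you'd expect if it reflects the embryo's own anatomy. When picking, treat neighbouring plantlets from one crescent as possible clones unless you've shown that their insertions differ.

Otherwise, I'd leave the protocol alone, save a few photos as a reference for a healthy batch, and put the effort into the lines you already have.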